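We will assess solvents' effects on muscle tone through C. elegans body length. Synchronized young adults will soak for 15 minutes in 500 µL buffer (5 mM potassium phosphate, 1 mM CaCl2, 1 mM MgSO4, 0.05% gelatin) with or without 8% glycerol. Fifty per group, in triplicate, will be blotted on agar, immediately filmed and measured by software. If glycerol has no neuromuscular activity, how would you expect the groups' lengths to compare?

The obvious expectation is that the groups will have the same length. Contraction of the body-wall muscles shortens a worm and relaxation lengthens it, so a compound with no neuromuscular activity should apparently leave the measurement alone.

However, length also depends on water content, because the worm is a pressurised tube inside an elastic cuticle. Whether that matters depends on the size and duration of the osmotic challenge. Glycerol at 8% is roughly 0.9 to 1.1 M, depending on whether the percentage is by weight or volume, and so adds about 1,000 mOsm. The buffer alone supplies only about 15 to 20 mOsm, while the worm's internal fluids are at roughly a few hundred. Water leaves much faster than glycerol enters, and a gradient this large shrinks worms within minutes. Their main adaptation, accumulating glycerol of their own, takes hours. Filming immediately after blotting also leaves little time for rehydration.

Only the treated group experiences this water loss, and it pushes length in the same direction as increased muscle tone. Measuring fifty worms in triplicate will make the difference more precise without revealing its cause.

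To separate the two effects, include a group in an osmotically matched solution of a solute such as sorbitol, and match each other solvent as closely as its permeability allows. Measuring width and estimated volume would also help, since muscle contraction tends to make a worm shorter and thicker at nearly constant volume, whereas dehydration reduces its volume. Much lower solvent concentrations would lessen the problem.

The expectation of equal lengths therefore fails. The glycerol-treated worms should be clearly shorter through water loss alone, and that shortening cannot be read as a change in muscle tone.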